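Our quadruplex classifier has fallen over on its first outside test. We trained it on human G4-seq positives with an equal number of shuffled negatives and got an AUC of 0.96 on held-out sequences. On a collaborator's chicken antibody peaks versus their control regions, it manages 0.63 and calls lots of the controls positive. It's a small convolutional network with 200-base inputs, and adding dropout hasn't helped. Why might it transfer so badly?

Most likely, the network learned to distinguish real G-rich DNA from shuffled DNA. Shuffling destroys G-runs, repeats and, unless dinucleotides are preserved, CpG depletion, so it can score well without learning what folds. Real chicken controls retain those features, hence the false positives. Dropout can't fix that.

Test it on held-out human positives against real human regions that had G4-seq coverage but no signal, matched for GC and repeat content. If the AUC collapses, retrain with those negatives, including plenty with G-runs. Hold out whole chromosomes, since overlapping windows may also have inflated the 0.96.

The next likeliest cause is that the labels mean different things. G4-seq measures folding potential in purified DNA under stabilising conditions, whereas antibody peaks mostly mark structures in open chromatin. Many controls could therefore fold in vitro. Run G4Hunter on the chicken set as a baseline. If it also gets about 0.6, suspect the labels or controls, whereas a much better score points to your training. Predicting cellular peaks will probably need antibody training data and accessibility information.

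Check too that the chicken windows are centred on peak summits and scored on both strands, or you may miss the motif. I'd blame species last, and only if the model does well on human antibody peaks with comparable controls.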